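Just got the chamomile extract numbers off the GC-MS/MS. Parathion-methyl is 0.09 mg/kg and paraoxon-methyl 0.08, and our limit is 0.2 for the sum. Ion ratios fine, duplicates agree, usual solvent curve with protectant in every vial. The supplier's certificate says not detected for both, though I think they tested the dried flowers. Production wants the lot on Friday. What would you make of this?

I wouldn't release it on these numbers yet. The sum is 0.17 mg/kg, but paraoxon-methyl in herbal extracts can read about half its true level against a solvent curve, even with protectant in every vial. Good ion ratios and duplicates wouldn't reveal that. Doubling the oxon gives a sum of 0.25. That is only an estimate until you measure the bias in chamomile, but any oxon recovery below about 70% puts you over.

Run standard additions on this lot, which should take a day. Extract duplicate portions unspiked and spiked with both compounds at 0.1, 0.2 and 0.3 mg/kg, keeping the protectant constant and including a reagent blank. Spiking before extraction covers both preparation losses and response bias, so the result needs no further correction. Also spike one finished extract at the equivalent of 0.1 mg/kg and inject it immediately. If that reads well away from 100% recovery, the solvent curve is unsuitable, and you need matrix-matched standards in future. If only the earlier spikes are low, the loss is in preparation. Gulonolactone combined with matrix may itself suppress the oxon, so if you use it, repeat the finished extract spike and standards without it.

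The certificate doesn't contradict you, since extraction can concentrate residues that were undetectable in the flowers. Ask the supplier what was tested, the reporting limits and the drug-to-extract ratio, and request retained flowers. Check the basis of your limit too: 0.2 is the Ph. Eur. figure for the herbal drug, and limits for extracts can take the extraction ratio into account. If your approved extract specification says 0.2, though, that governs this lot.

Agree with QA beforehand how the new result and its uncertainty will decide release, and warn production that Friday is provisional. If the corrected sum meets that rule, release it. If it is over, open an out-of-specification investigation. If it remains borderline, hold the lot for an accredited laboratory to confirm, ideally with LC-MS/MS for the oxon. Sending that sample today gives you the best chance of making Friday.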